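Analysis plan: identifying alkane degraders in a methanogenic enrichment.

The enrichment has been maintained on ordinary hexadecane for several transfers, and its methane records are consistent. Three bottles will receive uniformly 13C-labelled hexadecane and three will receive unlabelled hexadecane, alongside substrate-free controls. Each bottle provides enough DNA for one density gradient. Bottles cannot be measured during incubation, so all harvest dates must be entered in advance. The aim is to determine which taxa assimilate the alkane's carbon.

Labelled bottles will be harvested later, and over a wider span, than unlabelled ones. Although ordinary carbon isotope effects are only a few percent, methanogenic cultures can consume fully labelled hexadecane many weeks late. A common date would risk scant heavy DNA and a comparison between different growth stages.

Let T be the time to target conversion in the existing records. Unlabelled bottles will be taken singly at 0.9T, T and 1.15T, and labelled bottles at 1.05T, 1.4T and 1.7T. The earliest labelled harvest covers the case of no delay. Incubator space will be reserved until 2T.

Before extraction, we will measure methane, subtract the substrate-free value and divide by 12.25 times the moles of hexadecane supplied. Gradients will be paired on this conversion, regardless of bottle age. A taxon will qualify if it is enriched in heavy fractions relative to its paired control. Bottles at plateau will be flagged for cross-feeding.

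Evidence for the delay is limited and the multipliers are judgements, so our measured labelled timings will replace them in later runs.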